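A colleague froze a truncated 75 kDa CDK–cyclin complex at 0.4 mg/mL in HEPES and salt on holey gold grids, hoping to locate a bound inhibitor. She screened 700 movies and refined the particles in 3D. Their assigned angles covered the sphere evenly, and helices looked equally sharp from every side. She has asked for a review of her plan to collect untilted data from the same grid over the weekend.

Her plan is sound. Small kinase–cyclin complexes sometimes present nearly a single view, probably because one face sticks to the air–water interface, and the map then smears in that direction. That would justify refreezing with about 200 µM of a lysine-rich additive peptide. Here, however, her own refinement shows evenly distributed angles and equally sharp density in all directions. There are no missing views for an additive or a tilt to recover. She should keep this grid and collect as proposed, allowing plenty of movies for so small a particle.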